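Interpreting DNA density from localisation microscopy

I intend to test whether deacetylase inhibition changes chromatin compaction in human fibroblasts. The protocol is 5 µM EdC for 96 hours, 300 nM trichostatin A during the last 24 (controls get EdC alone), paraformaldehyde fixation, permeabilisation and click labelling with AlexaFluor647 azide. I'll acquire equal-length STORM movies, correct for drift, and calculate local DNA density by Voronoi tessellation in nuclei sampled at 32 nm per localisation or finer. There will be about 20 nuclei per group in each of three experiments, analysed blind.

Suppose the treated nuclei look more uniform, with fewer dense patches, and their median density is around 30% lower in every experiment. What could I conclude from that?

Voronoi density counts localisations, so it reflects labelling as well as packing. Trichostatin A slows replication, which raises the question of whether treated cells simply contain less EdC. However, both groups share the first 72 hours of labelling. With a doubling time of 24–36 hours, roughly 75–88% of strands would be labelled by then, against 84–94% at 96 hours. Even immediate, complete arrest would therefore cost only about 7–11% of the label, well short of 30%.

A general loss of label would also scale densities down together, leaving the relative contrast between patches and their surroundings largely intact in nuclei this well sampled. If opened chromatin were more accessible to the click reagents, that would raise the signal and work against your result. Equal movie lengths, blind analysis and agreement across three experiments further support the comparison.

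You can conclude that trichostatin A decompacts chromatin in these fibroblasts, dispersing dense domains into a more even distribution, with median measured local DNA density about 30% lower.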